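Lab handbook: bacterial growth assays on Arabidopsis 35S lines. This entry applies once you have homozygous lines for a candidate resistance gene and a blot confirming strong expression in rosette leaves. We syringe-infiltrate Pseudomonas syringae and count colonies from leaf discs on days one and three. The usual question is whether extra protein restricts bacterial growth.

1. Grow wild type and at least two independent lines for untreated, mock and infected groups. Time-matched mocks separate infection from the effects of infiltration itself.
2. On both counting days, freeze discs from the leaves used for counts, and add a harvest at 14 to 20 hours. This step matters most, because 35S output can decrease, stay level or increase within a day. Your original blot could mislead in either direction.
3. Quantify transcript and protein, since synthesis and turnover can both change. Use references verified as stable during infection. Another 35S reporter could shift too.
4. Calculate retention as infected line divided by mock line. Do this for every construct, because findings vary between labs without a known cause, and evidence for a decline is thin.
5. Calculate overexpression as infected line divided by infected wild type, detecting both native and transgenic products. Native induction can remove the transcript difference even when retention is good.
6. Claim overexpression only for verified tissues and times. Unchanged counts may simply reflect too little extra protein.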